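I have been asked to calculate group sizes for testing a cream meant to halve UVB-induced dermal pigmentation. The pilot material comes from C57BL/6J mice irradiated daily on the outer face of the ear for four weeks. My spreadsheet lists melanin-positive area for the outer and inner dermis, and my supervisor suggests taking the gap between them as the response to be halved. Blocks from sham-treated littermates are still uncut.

The animal numbers depend on that effect size, so I need to settle it first. Under repeated one-sided UVB, the shaded dermis can drop below normal while the sum of both faces barely moves. The gap then includes a loss as well as a gain. With equal baselines and a steady sum, it is twice the real increase. Since sample size scales with the inverse square of the effect, I could order about a quarter of the mice needed at a given variance.

I will cut the sham blocks and stain and threshold them alongside fresh pilot sections. For each mouse, I will average dermal melanin area per millimeter of ear length on each face. Then I will compare outer, inner and summed values with their sham counterparts, with confidence intervals.

The target effect becomes half the difference between irradiated and sham outer dermis, and the variance comes from differences between animals. The shaded-face decline has been described by only one laboratory, so our inner-face comparison will check it here. The cream experiment gets its own shams too.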